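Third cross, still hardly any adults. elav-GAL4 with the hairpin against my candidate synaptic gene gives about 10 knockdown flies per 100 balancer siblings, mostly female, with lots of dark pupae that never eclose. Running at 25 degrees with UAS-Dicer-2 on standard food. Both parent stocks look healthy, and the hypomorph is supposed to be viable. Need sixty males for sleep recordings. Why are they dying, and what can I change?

Most likely the knockdown is too strong during development. RNAi with Dicer-2 can exceed a viable hypomorph, and if your driver is X-linked C155, dosage compensation hits males harder. Off-target silencing, which Dicer-2 increases, comes next.

Drop Dicer-2 and set parallel crosses at 25 and 18 degrees. Also try a non-overlapping hairpin: similar lethality implicates your gene, while survival with equal knockdown suggests an off-target. Cross the driver with Dicer-2 to a control hairpin to check the background.

If males still die, add tub-GAL80ts, rear at 18, and shift adults to 29 for five to seven days. Treat controls identically, since heat alters sleep, and confirm knockdown by head qPCR.

Set several bottles and aim for eighty males to cover losses.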